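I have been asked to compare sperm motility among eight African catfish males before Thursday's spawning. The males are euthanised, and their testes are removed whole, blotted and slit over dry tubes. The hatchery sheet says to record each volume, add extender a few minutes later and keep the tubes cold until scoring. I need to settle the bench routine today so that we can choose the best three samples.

Do those few minutes without extender matter? They would if I were squeezing tiny drops from a fish like Senegalese sole. Urine almost always comes out with that milt and appears to activate the sperm early, so even a short wait costs motility and storage life. There I would draw each drop into a syringe already holding extender.

Our milt comes straight from excised testes. It never passes the urinary opening, so there is no urine to set it off, and the sperm should stay quiet in their own fluid while I read the volume. The hatchery sheet can stand.

I will keep the blades and tubes dry, collect each male separately, note the volume, add our catfish extender at the usual ratio and chill the tubes. Then I will activate a small aliquot with hatchery water and score it at a fixed time, with three readings per male. The three highest means decide which samples we use, and I will retest them if the eggs are late.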